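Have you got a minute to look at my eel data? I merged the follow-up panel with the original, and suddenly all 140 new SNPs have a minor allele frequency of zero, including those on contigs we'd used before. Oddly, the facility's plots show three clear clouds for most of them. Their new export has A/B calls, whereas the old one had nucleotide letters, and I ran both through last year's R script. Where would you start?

I'd start at the line where the R script converts calls to numbers. It almost certainly expects nucleotides, so B is being discarded or given a default value. If only AA calls survive, every SNP looks monomorphic. Three clear clouds mean the genotyping worked, so you shouldn't need to rerun any samples.

Pick one SNP with a good plot and run table(x, useNA = "ifany") on its calls after import, after recoding and after merging. See where the three classes collapse:

- If AB and BB become NA, the script is rejecting B. Recode the new panel separately with c(AA = 0, AB = 1, BB = 2)[as.character(x)], adjusting for any separator in the export.
- If everything becomes the same number, it is probably counting matches to a nucleotide, or falling through to an ifelse default. Use the same fix, and make sure no-calls stay NA.
- If the classes survive until the merge, compare sample IDs using setdiff(), and check whether unmatched entries get filled with zeros.
- If they are already missing after import, open the raw file and check the delimiter and column layout. If the file itself has only one class, ask for a new export.

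Allele counts of 0, 1 and 2 are enough for frequencies and most population analyses. If you need nucleotides, or any identical SNPs occur in both panels, ask the facility for the allele key or a nucleotide export using last year's strand convention. That export is also the easiest fallback if the script proves awkward. A doesn't necessarily mean adenine, and the translation differs between SNPs, so avoid a global find and replace. Match markers by contig plus position, since some contigs now carry several.

Afterwards, compare genotype counts with the clouds for five or six SNPs, and confirm that the original panel's frequencies haven't changed. Then add a check that stops the script on any unrecognised call, so the next format change produces an error.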